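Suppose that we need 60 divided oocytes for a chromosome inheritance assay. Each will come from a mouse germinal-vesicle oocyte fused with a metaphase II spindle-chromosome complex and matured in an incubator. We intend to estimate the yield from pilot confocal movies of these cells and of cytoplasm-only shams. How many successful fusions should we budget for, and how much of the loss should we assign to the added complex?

Every cell in a movie has undergone both fusion and imaging. Let T and S be the fractions of transfers and shams that divide unfilmed. Let imaging multiply those fractions by a and b, respectively. The movies then measure aT and bS, giving:

Filmed ratio = (a/b) × (T/S).

This equals the transfer's own effect, T/S, only when a = b, which shared settings do not guarantee. Moreover, a is small in this system: most of these oocytes fail to reach anaphase during confocal time-lapse, and that arrest is absent without imaging. Whether a is smaller than b remains unproven.

Movies supply only the products, so T and S must be measured directly. Hold back reporter-injected cells of both kinds in the incubator, score polar body extrusion when the pilot movies end, and confirm segregation by spreading the chromosomes.

The expected requirement is 60/T fusions. Using the movie yield gives 60/(aT), which for a hypothetical a of 0.25 is four times too many. Budget from 60/T, and assign the complex a proportional loss of 1 − T/S.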